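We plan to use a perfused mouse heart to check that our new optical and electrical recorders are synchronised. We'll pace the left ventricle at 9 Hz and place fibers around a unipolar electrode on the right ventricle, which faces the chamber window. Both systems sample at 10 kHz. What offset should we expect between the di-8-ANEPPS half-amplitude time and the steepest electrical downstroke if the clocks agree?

Your test assumes that the light comes only from the tissue under the electrode. A detector with poor depth discrimination merges stacked layers and labels them as one. In epithelial cultures, for instance, glowing cells perched on a sheet look like part of it when viewed from above.

Your fibers probably see septum through the thin right wall. During left ventricular pacing, upstrokes there often gain a slower second phase, which adds height and delays the midpoint. You could therefore find the optical time about 2 ms late with perfect clocks, and build a false correction into every later recording.

Look at the minimally filtered upstrokes first, and retime them at the derivative peak on the initial fast rise. Where there are two phases, expect the offset to fall to roughly 1 ms. These sizes rest on little evidence, so don't subtract them. For the synchronisation itself, move the electrode and fibers to left ventricular sites with uniform upstrokes, where the mean offset should be near zero.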